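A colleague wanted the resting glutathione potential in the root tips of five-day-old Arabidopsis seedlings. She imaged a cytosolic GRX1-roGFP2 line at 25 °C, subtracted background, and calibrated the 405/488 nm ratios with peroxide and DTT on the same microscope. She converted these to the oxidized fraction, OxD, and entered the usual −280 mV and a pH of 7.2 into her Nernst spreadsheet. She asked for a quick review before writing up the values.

The imaging can stand, but one spreadsheet entry should change. The −280 mV figure belongs to roGFP2 alone, whereas her seedlings make a protein with glutaredoxin joined to its N-terminus. The working midpoint for that construct is about −290 mV, so her potentials are likely to be about 10 mV too oxidizing.

It is natural to object that glutaredoxin only speeds up equilibration. That describes its catalytic action, but a covalently attached domain may also strain the barrel and alter the stability of the sensor's disulfide. Peroxide and DTT controls cannot reveal this, because they fix only the ends of the response.

She should recalculate with E = −290 + 12.85 ln[OxD/(1 − OxD)] − 11.8, where the last term corrects for pH 7.2, and state both constants. Roots outside roughly 10–90% oxidation should be flagged as unreliable. Differences between her roots will stay the same.

Few measurements support the shift, and its cause is unsettled. She can verify it by equilibrating both purified proteins in one series of reduced/oxidized DTT buffers and fitting each midpoint separately.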